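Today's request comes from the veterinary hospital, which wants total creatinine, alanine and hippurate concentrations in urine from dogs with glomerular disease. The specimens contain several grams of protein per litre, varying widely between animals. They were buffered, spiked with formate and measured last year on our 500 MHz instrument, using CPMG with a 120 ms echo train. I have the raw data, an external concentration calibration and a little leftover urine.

Plain integration would shortchange the dogs leaking the most albumin, since CPMG filters out bound signal. With fast exchange, I can estimate each loss from the broadening of the surviving line.

The familiar multiplier, about 1 + 0.567 × broadening in Hz, belongs to 600 MHz and 80 ms, so my main job is recalibration. Using last year's settings, I'll titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate. Regressing protein-free TSP area divided by observed area against shim-corrected broadening will give my slope and intercept.

I also need protein-free metabolite standards with formate, in matching buffer, temperature and apodization. For each dog and compound, I'll use fitted half-height widths to calculate:

Broadening = (metabolite width in urine − in standard) − (formate width in urine − in standard).

Total = dilution-corrected visible concentration × (slope × broadening + intercept).

That already covers T₂ loss. Hippurate may bind strongly enough to vanish, in which case I'll report it as unmeasurable. I'll also distrust factors above about three. Canine urine is an extrapolation, so I'll compare these estimates with methanol-extracted leftovers.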